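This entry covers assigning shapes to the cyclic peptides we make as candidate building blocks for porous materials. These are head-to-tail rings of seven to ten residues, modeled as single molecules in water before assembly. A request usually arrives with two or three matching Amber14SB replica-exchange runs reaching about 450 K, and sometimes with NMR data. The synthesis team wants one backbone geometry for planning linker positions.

1. Collect four different protocols by running both replica exchange (eight 1 μs replicas) and simulated tempering (10 μs over 300–500 K) under each of Amber14SB and Amber96, with generalized Born solvent. Identical repeats can all stall behind one coupled ψ flip. Unlike protocols usually stall differently but have the native shape in common.
2. Remove the opening 10% to reduce starting bias, and retain only 300 K frames.
3. Score each RMSD histogram P against the mean Q using JSD = ½KL(P‖M) + ½KL(Q‖M), with M = (P+Q)/2 and KL denoting relative entropy. Below 0.05 counts as agreement. Compare across protocols too, because agreement within one overstates convergence.
4. Rerun any dissenting protocol hotter before blaming solvent. If its favored shape recedes at 300 K once dihedrals cross reversibly, suspect trapping.
5. Join equal frame counts so that no protocol dominates. Superimpose backbones, keep coordinate principal components explaining 80% of variance, and cluster with HDBSCAN.
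6. Supply the largest cluster's centroid without a probability, since the mixture is not an equilibrium ensemble. Check against NMR where possible, especially for flexible rings. Bound and N-methylated rings remain untested.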